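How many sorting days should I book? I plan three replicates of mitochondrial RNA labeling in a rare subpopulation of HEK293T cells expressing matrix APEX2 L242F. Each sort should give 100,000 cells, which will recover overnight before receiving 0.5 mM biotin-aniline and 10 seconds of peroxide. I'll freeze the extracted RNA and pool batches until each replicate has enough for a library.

Sorting stress is what most people would query, but your overnight recovery allows for that. I would look instead at the yield behind your calendar, because it depends on a concentration handed down from a different application. If such a setting collects only part of what could be collected, every estimate of starting material is inflated to compensate.

The 0.5 mM figure belongs to protein labeling with biotin-phenol, and for RNA it is limiting. You would be booking extra sorts to replace RNA that was present in your cells but never tagged.

Base the schedule on 5 mM biotin-aniline. With your enzyme and compartment, it gives significantly more RNA from the same short pulse, and labeling remains spatially specific. That is a property of this probe, since 5 mM biotin-phenol pulls in considerably more off-target RNA. Biotin-aniline alone hardly harms the cells, although the complete reaction does, so quench and extract straight away.

Spend your first sort on a trial at 5 mM, with 30 minutes of loading at 37°C and 10 seconds of 1 mM peroxide. Use RT-qPCR to measure recovery of a mitochondrial transcript and confirm its enrichment over XIST. Then divide your library's input requirement by the yield per sort at that dose, round up, and multiply by three.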